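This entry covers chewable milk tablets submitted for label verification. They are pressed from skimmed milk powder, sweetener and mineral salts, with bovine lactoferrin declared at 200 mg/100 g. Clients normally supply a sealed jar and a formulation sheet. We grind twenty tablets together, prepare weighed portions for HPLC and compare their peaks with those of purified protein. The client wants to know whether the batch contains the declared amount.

A rushed analysis could fail a correctly made batch. Lactoferrin left in the solids, or kept off the heparin cartridge by calcium, never reaches the detector, and external standards do not compensate.

1. Weigh unspiked portions and others spiked across the expected content. Recoveries are inconsistent between laboratories, so each tablet formulation needs its own check.
2. Homogenise in warm 0.2 M phosphate at pH 8, verify the pH and spin. Repeat on the pellet and combine the extracts. This simple buffer frequently suffices.
3. Apply a known volume to heparin, wash away unbound material and release the protein with buffer containing 1 M NaCl.
4. Run a wide-pore C4 separation in water and acetonitrile, each with 0.1% trifluoroacetic acid. Read at 280 nm against 10–250 µg/mL standards, accepting r² of 0.995 or higher.
5. Multiply eluate concentration (µg/mL) by eluate volume (mL) and by the ratio of total to loaded extract. Divide by ten times the sample mass (g) to obtain mg/100 g.
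6. Work out recovery as 100 × (spiked − unspiked) / added. If it is under 90%, also spike a finished extract. Good recovery of that later spike points to extraction losses, while poor recovery implicates the column step.
7. For low recovery, switch to fresh phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Include all four, because they act best jointly to free the protein and favour capture. Binding withstands this urea level, but much more salt disrupts it.
8. Set that buffer to pH 6.0 last, because higher pH lowers its yield. For tablets below 100 mg/100 g, consider two or three extractions.
9. Confirm that standards bind, then repeat the spikes. The recipe has only limited support, all from dairy foods.
10. Report the value as heparin-binding lactoferrin, because protein denatured in manufacture may go uncounted.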